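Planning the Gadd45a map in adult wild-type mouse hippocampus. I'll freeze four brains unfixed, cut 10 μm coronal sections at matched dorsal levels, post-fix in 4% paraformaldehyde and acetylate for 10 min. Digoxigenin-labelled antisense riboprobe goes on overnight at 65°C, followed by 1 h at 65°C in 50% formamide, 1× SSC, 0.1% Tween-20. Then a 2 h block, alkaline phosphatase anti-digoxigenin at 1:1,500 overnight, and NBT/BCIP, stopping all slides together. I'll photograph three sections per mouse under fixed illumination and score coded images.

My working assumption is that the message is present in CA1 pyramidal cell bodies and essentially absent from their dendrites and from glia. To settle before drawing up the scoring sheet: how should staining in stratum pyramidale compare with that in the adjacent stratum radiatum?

I start with where the target would sit. Stratum pyramidale is packed with pyramidal cell bodies, whereas radiatum is mostly dendrites, axons and glial processes, with a few interneurons. On my working assumption, nearly all the message is in the first layer, so I need to ask whether the processing could erase or imitate that contrast.

My main concern is that tightly packed somata offer plenty of RNA and protein for probe or antibody to stick to, so background could also draw a band. To mislead me, it would have to rival the specific signal. But acetylation neutralises the amino groups that attract probe, an hour at 65°C in 50% formamide and 1× SSC removes poorly matched hybrids, and blocking limits sticking of the dilute antibody. I would expect only a faint tint, which a sense-probe slide developed alongside would show.

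Next, NBT/BCIP reports any alkaline phosphatase, including the enzyme native to brain vessels and neuropil, and that could darken radiatum. However, fixation followed by a night of hot hybridisation should destroy almost all of it. Could the heat and detergent instead strip message from the tissue? Freezing preserves the RNA, post-fixation holds it in place, and there is no protease step to loosen it. Any modest loss would weaken the band without moving it into radiatum, and the insoluble product deposits far too locally to blur whole layers.

So I expect stratum pyramidale to be clearly darker, forming a continuous blue-purple band of stained cytoplasm around paler nuclei, with radiatum at or near background. Occasional stained cells in radiatum could be interneurons and would not contradict my assumption. I'll score the layers separately, note those cells on their own, and treat the contrast as a description of where the message lies, since intensity per area also reflects cell packing.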